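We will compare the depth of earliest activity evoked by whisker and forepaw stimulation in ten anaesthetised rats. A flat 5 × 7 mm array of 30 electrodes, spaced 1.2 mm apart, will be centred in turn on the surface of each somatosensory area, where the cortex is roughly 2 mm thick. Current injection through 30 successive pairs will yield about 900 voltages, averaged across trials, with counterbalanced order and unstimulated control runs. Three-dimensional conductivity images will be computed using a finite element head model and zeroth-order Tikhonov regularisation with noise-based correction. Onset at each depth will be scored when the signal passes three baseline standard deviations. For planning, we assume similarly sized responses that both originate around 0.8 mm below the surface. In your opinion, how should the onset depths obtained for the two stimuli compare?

The two onset depths should be about the same, with both appearing in the middle of the cortex, near the assumed 0.8 mm, and no consistent difference across the ten rats.

The main consideration is that sensitivity falls with distance from a surface array, and zeroth-order Tikhonov regularisation tends to blur deep changes and draw them towards the electrodes. Noise-based correction offsets much of that preference, although some error in absolute depth may remain. For this error to create a difference between stimuli, however, it would have to act differently on the two responses, for example because one was much weaker, deeper or nearer the edge of the array.

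Here the responses are assumed to have similar size and depth, the array is centred over each in turn, and the cortical thickness and reconstruction method are the same. Any residual displacement should therefore have much the same size and direction for both. Similar amplitudes and noise also mean that the three-standard-deviation threshold will be crossed at a comparable stage of each response. Counterbalancing covers drift in anaesthesia, and the unstimulated runs show how often noise alone crosses that threshold.

The forepaw response may begin at a somewhat different latency because its pathway differs, but that does not shift the depth at which it first appears. The design suits the comparison, and the paired difference in onset depth should scatter around zero.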